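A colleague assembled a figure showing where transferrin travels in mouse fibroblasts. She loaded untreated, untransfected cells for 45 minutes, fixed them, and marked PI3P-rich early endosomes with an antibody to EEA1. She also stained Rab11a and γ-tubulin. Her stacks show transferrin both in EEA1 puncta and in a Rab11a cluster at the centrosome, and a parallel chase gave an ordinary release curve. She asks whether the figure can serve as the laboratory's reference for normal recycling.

First check how the endosomes were labelled. Expressing a PI3P probe such as 2xFYVE or p40phox PX can disperse Rab11a much as Vps34 inhibition does, and neither normal release nor dim expression excludes that. She applied an antibody to fixed, untransfected cells, so no probe competed for the lipid while transferrin was moving. Her stacks also show the central compartment directly.

The figure is suitable as it stands. She should choose representative cells, add scale bars, state the loading time, and present the release curve alongside them. No probe controls are needed.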